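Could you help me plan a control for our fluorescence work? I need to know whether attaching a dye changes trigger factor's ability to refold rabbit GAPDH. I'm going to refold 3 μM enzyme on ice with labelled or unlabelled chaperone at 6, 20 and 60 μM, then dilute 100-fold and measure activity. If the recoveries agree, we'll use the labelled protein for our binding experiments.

Compare the preparations after their traces have finished curving upward. For each, calculate recovery as the steepest sustained slope over the slope of the same amount of native GAPDH. Pilot both at 60 μM, allowing 30–60 minutes and more if the rate is still climbing. I can't vouch for that timing, and substrate loss or product buildup may limit it.

Recovery can still dip at high chaperone. For each preparation, split a 6 μM reaction that shows a lag and bring one assay to 0.6 μM of that chaperone. Treat native enzyme the same way to expose direct effects on activity.

Why does the activity arrive late? Trigger factor holds largely folded monomers, and that binding competes with their joining into active tetramers, though some folding may also finish after release. More chaperone prolongs the wait, so initial rates could confuse a dye's effect on timing with an effect on recovery.

If the extra chaperone lowers final slopes, treat the recoveries as lower bounds. If it doesn't, and the two preparations agree within replicate scatter, conclude that labelling preserves recoverable activity.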